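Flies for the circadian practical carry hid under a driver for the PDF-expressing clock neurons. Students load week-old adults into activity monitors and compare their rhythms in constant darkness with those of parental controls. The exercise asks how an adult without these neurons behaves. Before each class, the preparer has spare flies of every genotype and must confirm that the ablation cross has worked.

Use a routine adult check. Staged dissections become necessary when cells must be gone during a developmental process, since hid can leave substantial membrane for days even when adult loss is nearly complete. This exercise needs the neurons absent only during adult recording, so that delay does not affect it.

1. Dissect ablated and control siblings on loading day, because this establishes what is present as recording begins.

2. Stain them together for PDF and a neuropil marker. The controls show that the staining worked, and the counterstain supplies landmarks.

3. Image matching regions and depths with identical settings, so that differences reflect the tissue.

4. Count labeled lateral neurons and calculate loss = 1 − mean count(ablated) / mean count(control). Inspect their projections too, since a few surviving cells may support rhythms.

5. Release the flies if the neurons are essentially absent and the surrounding brain looks normal. There is no need to seek a faster driver, because you have verified loss at the age that matters.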